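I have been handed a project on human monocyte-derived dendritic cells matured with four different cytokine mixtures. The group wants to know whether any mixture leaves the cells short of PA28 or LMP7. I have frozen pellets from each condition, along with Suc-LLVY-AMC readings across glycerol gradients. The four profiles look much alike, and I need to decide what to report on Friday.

Ordinarily I would take matching peaks to mean that nothing was lost, but this substrate can miss the loss of either protein. Mouse macrophages can keep nearly normal gradient activity without PA28. Without LMP7, labs disagree on whether cleavage falls, holds or rises, and nobody knows why. So I will blot every pellet for both PA28β and LMP7 and base my report on those bands. The evidence is thin and may not transfer to human dendritic cells, so before interpreting the peaks I need wild-type cells and each knockout run through our own preparation.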